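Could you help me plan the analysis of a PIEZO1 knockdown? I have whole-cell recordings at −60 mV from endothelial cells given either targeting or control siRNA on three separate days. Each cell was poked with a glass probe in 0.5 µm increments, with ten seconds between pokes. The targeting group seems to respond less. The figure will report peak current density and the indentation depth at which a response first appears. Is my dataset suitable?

Yes, it is suitable. Poking becomes misleading when the decay of the current is read as inactivation, because the cell relaxes under the held probe and channels probably deactivate. That kind of claim needs pressure clamp, even when the decay looks unchanged. Your figure reports peaks and thresholds, which are reached during or just after the probe's advance, so the ambiguity in the later decay does not enter your analysis. You can proceed in the usual way.

1. Apply the same seal, leak and series resistance criteria to both groups, ideally with the labels hidden.
2. Confirm that probe size, angle and speed were consistent, and express each depth relative to first contact with the cell.
3. Subtract the baseline before each poke and measure the peak inward current.
4. Divide each peak by that cell's capacitance to obtain pA/pF, and plot this against depth.
5. Compare the groups at a depth that nearly all cells tolerated. Using each cell's largest response would favour cells that survived deeper pokes.
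6. Define threshold as the first depth at which current exceeds a preset noise criterion. Keep nonresponders in the amplitude analysis, but report them separately for threshold.
7. Show individual cells, give the group difference with a confidence interval, and account for transfection day in the statistics.
8. Verify the knockdown by qPCR or immunoblot, and confirm the effect with a second siRNA if you can.

Bear in mind that smaller currents cross a noise criterion later, so a higher apparent threshold need not mean that the remaining channels are less sensitive. Poking results also vary between laboratories, so check that your controls agree across the three days. If the reduction holds, you can report that PIEZO1 knockdown reduces poke-evoked peak current.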